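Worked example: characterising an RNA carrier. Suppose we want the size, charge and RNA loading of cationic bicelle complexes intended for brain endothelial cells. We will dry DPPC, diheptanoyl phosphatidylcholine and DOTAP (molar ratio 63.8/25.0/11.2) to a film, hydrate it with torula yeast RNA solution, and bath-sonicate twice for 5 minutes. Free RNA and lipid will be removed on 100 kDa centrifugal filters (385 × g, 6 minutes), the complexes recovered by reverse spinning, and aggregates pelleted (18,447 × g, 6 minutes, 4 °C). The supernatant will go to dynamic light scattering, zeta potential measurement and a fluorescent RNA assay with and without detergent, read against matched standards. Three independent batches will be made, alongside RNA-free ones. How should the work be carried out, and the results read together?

Bicelles are held together noncovalently, so could the spins reshape them? Filtration at 385 × g is very gentle. Even at 18,447 × g, a 50 nm particle experiences roughly a thousandth of a piconewton, far below the piconewton forces needed to disturb lipid packing. Large aggregates will pellet while small complexes remain suspended and intact, so we proceed as planned. We measure all batches at matched concentration, buffer and temperature, reporting means and standard deviations. Detergent reveals total RNA, and subtracting the detergent-free value gives the dye-protected amount. A reproducible size peak, a zeta potential below that of RNA-free particles, and substantial protected RNA together indicate loaded complexes.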